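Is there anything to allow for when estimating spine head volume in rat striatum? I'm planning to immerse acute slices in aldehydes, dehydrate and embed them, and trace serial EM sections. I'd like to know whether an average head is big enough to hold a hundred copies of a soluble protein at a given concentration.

Allow for preparation. In young mouse somatosensory slices, fixed and dehydrated heads are some 20% narrower than high-pressure frozen ones, although postsynaptic density lengths match. Which is more lifelike is undecided, and labs report differing results, so treat it as something to check in rat striatum.

Work out your copy number at both ×1 and ×1.81 head volume. If the answer stays the same, use raw volumes. If the estimates straddle a hundred, compare fixed and frozen tissue from several of your rats, or report both estimates if you can't.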